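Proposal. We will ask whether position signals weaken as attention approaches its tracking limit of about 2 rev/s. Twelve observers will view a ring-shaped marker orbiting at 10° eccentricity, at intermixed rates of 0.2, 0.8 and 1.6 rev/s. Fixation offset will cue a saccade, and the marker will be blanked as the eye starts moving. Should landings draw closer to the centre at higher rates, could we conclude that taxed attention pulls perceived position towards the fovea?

Review. Many readers will ask about saccadic adaptation, but blanking the marker withholds the visual error that chiefly drives it.

My concern is the assumption that the reporting act stays accurate for as long as the process under study keeps working. The two can have quite different limits. When a manipulation strains both, a trend in the data can't be assigned to the one that interests us.

Raising the rate taxes attention, but it also degrades the saccade. Your marker moves at about 13, 50 and 101°/s, where amplitudes should be roughly 0.88, 0.73 and 0.59 of the radius. Saccades to fast orbiting targets are also curved and slow for their size, which hints at movement programming, though the cause is unknown. You are therefore very likely to get your predicted result, and it would not establish any shift in perception.

Substantial undershoot begins far below 2 rev/s, so please set the range for landing-point measurements by saccade gain. Accepting 0.85 gives about 20°/s, or 0.32 rev/s at 10°, which excludes your two faster conditions. The shortfall seems to depend mainly on linear speed, so a 5° orbit should allow about 0.64 rev/s. Check this in a pilot with stationary markers and speeds either side of the ceiling, without discarding short saccades. Since your question concerns rates near the attentional limit, run those with fixation maintained, and have observers judge the marker's position against a probe. The gain ceiling does not apply to that task.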